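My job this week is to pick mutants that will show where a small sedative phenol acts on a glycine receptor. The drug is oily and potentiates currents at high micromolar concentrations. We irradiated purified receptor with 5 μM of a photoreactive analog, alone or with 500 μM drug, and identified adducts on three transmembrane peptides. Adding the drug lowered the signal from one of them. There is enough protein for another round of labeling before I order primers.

It is tempting to pursue only the protected peptide, but a real site could survive this competition. The fraction of labeling left is (1 + P/Kp)/(1 + P/Kp + L/KL), with free probe P, free drug L and their respective dissociation constants. If Kp were 0.5 μM and KL were 250 μM, about 85% would remain despite my 100-fold excess. Both molecules might also fit together. The other two peptides are therefore unresolved.

I will titrate the probe at 1, 3, 10, 30 and 100 μM, plot labeled area over labeled plus unlabeled area, and look for early plateaus regardless of their height. Then I will repeat the competition in replicate at the lowest measurable concentration.

Protected sites that label early go first. Reproducible, early-labeling unprotected sites go second and advance with structural or functional support. Nonsaturating sites go last. I will dock both compounds in the potentiated conformation, searching one or two helical turns around each adduct, and test lining mutants for baseline currents and potentiation.

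Evidence on how often protection misses sites is thin, so I will check that my ranking retains any independently known pocket.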